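Myeloperoxidase (MPO) secreted by cultured cells is irreversibly inactivated by hydrogen peroxide in the medium, even with serum present. An ELISA still counts the inactive protein, so specific activity (activity divided by antigen) underestimates how active the enzyme was when secreted. The loss differs between cell lines and can reorder them: a line with relatively active intracellular MPO can yield the least active secreted MPO.

**How do I prevent the loss?**

Grow every line you compare with catalase for 48 hours, supplying fresh catalase-containing medium every 24 hours. This prevents almost all of the loss. The required dose is uncertain, so start at 0.5 µM, which T47D cells tolerate, and raise it if specific activity stays well below that of purified MPO.

**Can I just add catalase at collection?**

No, because the damage happens during culture. Still add 50 nM catalase at collection as a precaution.

**How should I measure activity afterward?**

Catalase consumes the assay's peroxide, so capture MPO on high-binding plates coated with 2 µg/mL polyclonal anti-MPO antibody, wash, and develop with the peroxidase substrate TMB for 30–45 minutes. Measure total MPO in separate wells, because in practical experience the activity reaction can destroy antigen. Calibrate both assays against purified MPO.

**Where does this hold?**

Protection is established for human MPO secreted by HL60 and MPO-expressing T47D cells into serum-containing medium, measured with TMB. Practical experience extends it to MPO-expressing MCF7 and MDA-MB-468 cells. Do not assume that other lines, serum-free cultures, MPO mutants or other peroxidases escape the loss.

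**How do I check a different system?**

Grow cells with and without catalase, add 50 nM catalase to both at collection, and compare specific activities. Assay catalase-containing medium alone and spiked with purified enzyme to reveal background or catalase carryover. If specific activity rises, use catalase throughout. If both cultures match the purified standard, keep your usual medium. If both stay low, confirm that the catalase is active and try more before seeking another cause. This shows whether catalase helps, not why.

**When is ordinary medium the right choice?**

Use it to identify secreted forms by immunoblot or to measure the activity surviving in untreated cultures. It also suffices for intracellular activity in T47D or HL60, with 50 nM catalase in the extraction buffer. To learn how active MPO is when cells secrete it, grow them with catalase.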